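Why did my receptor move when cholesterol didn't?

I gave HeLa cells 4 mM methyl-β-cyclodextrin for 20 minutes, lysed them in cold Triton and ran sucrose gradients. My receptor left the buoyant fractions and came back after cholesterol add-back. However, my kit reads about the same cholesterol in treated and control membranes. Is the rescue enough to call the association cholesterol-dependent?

Best answer: Such data can arise because cyclodextrin also extracts phosphatidylcholine and sphingolipids, displacing proteins while bulk cholesterol looks steady. Added cholesterol may restore order by compensating, so rescue cannot identify what left. Your kit could also miss a surface-only loss.

Labs see different patterns, so check yours. Measure all three lipid classes per milligram of membrane protein, including after add-back, and calculate each loss as 1 − treated/vehicle. Credit cholesterol if it alone falls and add-back returns it and flotation to baseline. Otherwise, write "cyclodextrin-sensitive and reversed by cholesterol loading."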